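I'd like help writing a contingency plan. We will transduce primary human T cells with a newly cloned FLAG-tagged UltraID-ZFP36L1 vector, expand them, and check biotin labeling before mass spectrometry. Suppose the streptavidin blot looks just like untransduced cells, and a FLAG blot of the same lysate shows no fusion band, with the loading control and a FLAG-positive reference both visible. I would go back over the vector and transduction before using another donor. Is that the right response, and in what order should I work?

Yes, that would call for ordinary expression troubleshooting.

Expanded human T cells can express an UltraID fusion and still show no clear labeling after 50 µM biotin for 10 minutes. That is when a higher dose and longer incubation help. In your scenario, however, a working FLAG blot finds no fusion. No amount of biotin will make up for an enzyme that isn't there, so work in this order.

1. Sequence the plasmid. Check the promoter, start codon, tag and reading frame across each junction, and look for an unintended stop codon between the partners.
2. Introduce it into a convenient cell line such as FLYRD18, and blot for a fusion of the expected size. This tests the construct without spending donor cells.
3. Give that line 50 µM biotin for 10 minutes, alongside a solvent-only culture. Clear labeling shows that the ligase and your streptavidin detection both work.
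4. If the construct passes, check the vector preparation. Measure its titer, review its storage, and make a fresh batch if necessary.
5. Review the transduction. Confirm that the T cells are healthy and well activated when they receive vector, and run a trusted vector in parallel. If that also fails, suspect the cells or the procedure. If only yours fails, concentrate on your vector and its expression in T cells.
6. Measure expression a few days after transduction and again after expansion. This separates failure to express at the outset from loss during culture. Check your UltraID-GFP control in the same way.

Labeling conditions become relevant once the T cells make the fusion. At that point, start at 500 µM for 16 hours with a no-added-biotin control, unless a pilot shows that the short pulse labels clearly. Until then, leave the biotin step alone and repair the construct or transduction.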